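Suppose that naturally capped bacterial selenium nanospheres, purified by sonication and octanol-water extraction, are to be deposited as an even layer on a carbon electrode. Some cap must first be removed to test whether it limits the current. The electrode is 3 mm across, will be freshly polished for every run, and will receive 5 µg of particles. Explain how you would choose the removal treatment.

Carryover between runs can be set aside because the electrode is polished each time. The difficulty is that the material being removed also holds the suspension stable. Stability probably depends more on the identity of the departing molecules than on their quantity, so treatments cannot safely be arranged on one scale from gentle to harsh.

Here a light wash could leave particles both coated and clumped. They would form a patchy deposit, and an unimproved current could be misread as showing that the cap is irrelevant.

Specifically, 2% Triton X-100 takes off less of the lipid-rich cap than boiling 10% SDS, but can produce more aggregation. SDS is no guarantee: outcomes range from no significant size change to progressive growth, even for one strain, without a known explanation. Since laboratories differ, the choice must be tested locally.

I would split three batches among untreated controls, Triton (27°C, 20 minutes) and SDS (0, 10 and 30 minutes of boiling), washing each twice in water. I would calculate removal of lipid, protein and carbohydrate as 1 − treated/untreated, per dry milligram. Separately, I would assess clustering by light scattering and electron microscopy, and select the greatest removal that leaves single particles.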